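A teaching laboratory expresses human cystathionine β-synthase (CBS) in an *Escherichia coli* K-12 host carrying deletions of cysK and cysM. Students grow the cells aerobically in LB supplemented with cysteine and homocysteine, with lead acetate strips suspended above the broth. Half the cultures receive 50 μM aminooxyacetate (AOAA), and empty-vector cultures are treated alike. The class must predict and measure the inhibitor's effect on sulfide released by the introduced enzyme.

Most students would predict lighter strips and calculate inhibition from the loss of signal. That approach is correct here.

The prediction needs revising when bacteria contain active cysteine synthases, which are often mistaken for CBS in homology searches. These enzymes capture sulfide and share the cofactor attacked by AOAA, so treatment can increase release even in LB. This host, however, lacks both CysK and CysM. The introduced enzyme is also an authentic CBS, supplied with substrates from which it makes H₂S. The inhibitor therefore acts on a producer, with no cysteine synthase sink to block.

Expose all strips for the same period, stopping before they saturate. Convert staining to sulfide using standards, and divide by cell density. Subtract the matching empty-vector value from each condition, since the host can release some sulfide from cysteine itself. Then use the corrected values to calculate:

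Percent inhibition = 100 × (1 − treated / untreated).

Confirm the decrease with a methylene blue assay, and run a dilution series if an estimate of potency in cells is needed.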